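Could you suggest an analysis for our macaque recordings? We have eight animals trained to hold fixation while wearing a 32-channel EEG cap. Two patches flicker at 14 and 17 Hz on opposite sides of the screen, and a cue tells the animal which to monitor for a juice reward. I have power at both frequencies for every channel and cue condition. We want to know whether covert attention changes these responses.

Most people would first pool conditions and pick the strongest channels, usually opposite each patch. That can miss attention effects, which may lie on the patch's own side. Evidence for this is limited and comes from humans, so search both hemispheres.

For each patch, compute every animal's attended minus unattended map. Threshold the paired t-values at p < .05 and sum neighbouring values of matching sign. Repeat for all 256 sign assignments of the animals' maps, saving the largest absolute sum. Accept clusters beyond the 97.5th percentile, which allows for two patches, and compare their location with the response peak.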